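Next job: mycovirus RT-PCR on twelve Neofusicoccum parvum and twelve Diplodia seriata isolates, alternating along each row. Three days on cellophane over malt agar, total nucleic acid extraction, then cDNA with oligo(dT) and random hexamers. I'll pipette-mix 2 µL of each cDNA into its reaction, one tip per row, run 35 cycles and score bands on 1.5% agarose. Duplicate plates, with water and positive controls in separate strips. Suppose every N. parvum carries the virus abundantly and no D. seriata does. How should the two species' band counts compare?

With one tip per row and the species alternating, a tip that has just mixed N. parvum cDNA goes straight into a D. seriata tube and well. Even a residual film of roughly 10 to 100 nL would carry plenty of an abundant template, and 35 cycles should turn that into a clear band. Duplicates would repeat the error, while the separate water controls could stay clean. Only a D. seriata that starts a row would escape. I need a fresh tip for every sample to see the true twelve versus zero. As planned, the counts should be nearly equal: twelve for N. parvum and close to twelve false positives for D. seriata.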